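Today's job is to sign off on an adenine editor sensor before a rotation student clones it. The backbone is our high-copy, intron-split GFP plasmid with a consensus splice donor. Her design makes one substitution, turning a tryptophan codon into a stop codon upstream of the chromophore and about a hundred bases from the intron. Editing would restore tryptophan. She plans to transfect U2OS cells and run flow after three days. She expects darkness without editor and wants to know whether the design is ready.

My first question is what the changed base has to disable. If it were one of the first two intron bases, I would object. With consensus flanks and many plasmid copies, a lone donor change leaves plenty of fluorescent cells, and a second hit is needed.

Her substitution makes a stop codon well away from the junction. However efficiently the transcript is spliced, translation ends before the chromophore. Tolerance at the donor cannot rescue that, so her expectation is sound and one change is enough.

I will approve the design with the usual controls. She should verify the clone and confirm that the guide places the target adenine in the editing window. She should then transfect sensor alone, sensor with editor and a nontargeting guide, and sensor with editor and the targeting guide, all with a transfection marker. The parent is the right positive control because the edit recreates it. Identical gates, intensity measurements, and sequencing for bystander edits will complete the check. The donor can stay as it is.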